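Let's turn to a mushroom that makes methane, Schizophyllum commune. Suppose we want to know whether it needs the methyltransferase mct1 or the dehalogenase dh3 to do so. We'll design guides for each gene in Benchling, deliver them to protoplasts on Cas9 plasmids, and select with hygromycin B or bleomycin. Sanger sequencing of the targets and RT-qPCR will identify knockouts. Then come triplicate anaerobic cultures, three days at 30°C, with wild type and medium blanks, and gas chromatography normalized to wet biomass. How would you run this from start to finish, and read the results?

We start by counting gene copies, because Schizophyllum can carry one nuclear type or two. An unedited nucleus could supply the enzyme, and protoplasting a dikaryon can yield monokaryons that differ from the parent anyway. So we use a methane-producing monokaryon if possible, and otherwise match our controls for nuclear state.

We design two or three guides per gene against early coding sequence, establish antibiotic kill curves and transform roughly ten million protoplasts. Regeneration can outrun editing, giving mixed colonies, so we purify by repeated hyphal-tip transfer or reprotoplasting. We keep two or three independent lines with clean frameshifts or deletions, plus a no-guide transformant. Sanger sequencing decides, since a frameshifted gene can still give normal RT-qPCR signal.

Next we grow mycelium aerobically without antibiotic, wash it and weigh equal, identically drained portions into nitrogen-flushed bottles. Anaerobic growth will be slight, so we load the biomass at the start. Suppose we use 5 g wet, roughly 0.5 g dry, with 2 mmol glucose. At a rough 0.1 mmol per gram dry weight per hour, the sugar lasts 40 hours. Wild type could therefore plateau while a slow mutant catches up, so we sample daily and measure residual glucose.

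Now we compare signal with background. A few ppmv in 100 mL is roughly 10 nmol, and room air contains about 2 ppmv. We need gas-tight syringes, time-zero readings and FID standards around 0.1–10 ppmv. We subtract blanks and divide by starting biomass.

If independent knockouts fall to blank levels while still consuming sugar, and restoring the gene restores methane, that gene is required under these conditions. A partial drop means it contributes, and unchanged rates mean it is dispensable or redundant. If methane and sugar use fall together, we may only have impaired the fungus generally.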